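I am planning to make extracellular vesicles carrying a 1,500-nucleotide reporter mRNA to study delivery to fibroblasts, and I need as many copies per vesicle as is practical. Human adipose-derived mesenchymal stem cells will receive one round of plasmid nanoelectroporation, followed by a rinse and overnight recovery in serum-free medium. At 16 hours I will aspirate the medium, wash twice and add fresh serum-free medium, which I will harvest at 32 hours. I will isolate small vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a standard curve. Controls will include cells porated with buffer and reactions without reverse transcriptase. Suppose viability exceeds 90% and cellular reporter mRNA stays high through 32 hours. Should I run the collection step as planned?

Viability above 90% makes it unlikely that debris from dying cells will dominate your preparation. Leftover plasmid could pass for message in the PCR, but DNase and the reactions without reverse transcriptase address that, and serum-free medium avoids counting serum particles. I would therefore expect a reasonable estimate of copies per particle in the medium you harvest. That medium, though, will contain only what the cells release between 16 and 32 hours.

When are the best-loaded vesicles likely to leave? Nanoelectroporation is a single, brief injury. It admits calcium and sets off membrane repair and stress responses, which promote vesicle release and then subside. Transcription from the delivered plasmid can begin within hours. There is thus good reason to expect a period during that first night when increased secretion coincides with abundant new message. Your plan treats that period as recovery and sends its products into the aspirator.

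High cellular mRNA at 32 hours does not settle the matter. It shows that cargo remains available, but a 1,500-nucleotide transcript is generally packaged inefficiently into small vesicles, and recovered cells may hold plenty while exporting little. If loading depends on the response to poration, your late harvest would consist mostly of ordinary, poorly loaded vesicles. It would still be positive against the buffer control, so you could conclude that the method loads weakly without ever learning that you had discarded the better batch.

I think the early medium is more likely than not to be richer, although I cannot place the peak for your cells, and more vesicles need not mean more copies in each. Finding out costs only one extra isolation per culture.

So I would change the collection step. Save the medium at 16 hours, then wash, refeed and harvest at 32 hours, processing the two separately. Because the early medium may also contain RNA leaked from injured cells, treat both preparations with protease and RNase before extraction. Use whichever interval gives more protected copies per particle for your fibroblast experiments.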